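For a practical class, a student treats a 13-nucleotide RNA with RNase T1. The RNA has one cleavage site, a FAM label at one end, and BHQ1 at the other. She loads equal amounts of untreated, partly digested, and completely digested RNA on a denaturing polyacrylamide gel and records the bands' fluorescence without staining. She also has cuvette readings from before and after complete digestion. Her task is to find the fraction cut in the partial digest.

**1. Can the cuvette readings tell her how to weight the bands?**

No. BHQ1 may quench strongly in the cuvette yet only weakly after denaturing electrophoresis, so even a sound probe can look more than half as bright as its product. The quencher is probably modified chemically, though this remains an inference. A cuvette ratio or FRET calculation would then inflate the amount of uncut RNA and hide much of the cleavage.

**2. What should she calculate instead?**

After subtracting background, she divides the complete digest's band intensity by the untreated RNA's. This gives f for her own gel. With product intensity P and intact intensity S in the partial digest, the fraction cut is P/(P + f × S). If f were 1.5, equally bright bands would mean 40% cleavage. Ignoring f would give 50%, while borrowing a cuvette factor of nine would give just 10%.

**3. How could she recognize a wrong factor?**

P + f × S should match in all three lanes. An oversized factor makes this total shrink as digestion advances, as does lost material. An undersized factor makes it grow.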